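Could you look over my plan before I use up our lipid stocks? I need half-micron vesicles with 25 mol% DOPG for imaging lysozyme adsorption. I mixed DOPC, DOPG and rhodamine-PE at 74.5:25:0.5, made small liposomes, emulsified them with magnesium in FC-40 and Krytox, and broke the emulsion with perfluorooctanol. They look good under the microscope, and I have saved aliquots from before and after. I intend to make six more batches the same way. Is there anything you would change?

I would change the lipid ratio, because your present batch may be about half DOPG. DOPG comes through the emulsion and release roughly three times as well as DOPC or the dye. That makes the surface more negative than you intended, which matters for a cationic protein like lysozyme.

First, make sure the process is worth calibrating. Use 5.4 mM lipid with 20 mM Mg²⁺, add two volumes of FC-40 carrying 20 mM Krytox and 1.4% (w/w) neutral fluorosurfactant, and mix for three minutes near 29,000 rpm. If sizing shows a population under 200 nm, suspect leftover liposomes. Check the Krytox and magnesium, or lower the lipid load.

Next comes the most valuable measurement. Send matched before and after aliquots for LC-MS with internal standards. Your saved pair will do if the conditions stay the same. Work out after divided by before for each standardized lipid signal, and scale those ratios so that DOPG equals 1.

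Then divide each desired percentage by its scaled ratio and rescale the answers to total 100. If DOPC and dye both come out at one third, you should pipette 89.4% DOPC, 10% DOPG and 0.6% dye.

That recipe is an unvalidated prediction, and retention may itself vary with the mix. Make small batches at 7%, 10% and 13% DOPG, and count the vesicles, since halving the DOPG input can roughly halve their number.

Finally, repeat the LC-MS and choose the batch closest to 25%. Its zeta potential should resemble that of extruded 25% DOPG liposomes in identical buffer, although traces of Krytox or magnesium could disturb the match. Don't dose your assay from rhodamine readings referenced to the input liposomes, or you will add about three times the DOPG you think.

Repeat the calibration if you alter the lipid species, surfactant or droplet size. If smaller vesicles would serve, simply extrude your original mix.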